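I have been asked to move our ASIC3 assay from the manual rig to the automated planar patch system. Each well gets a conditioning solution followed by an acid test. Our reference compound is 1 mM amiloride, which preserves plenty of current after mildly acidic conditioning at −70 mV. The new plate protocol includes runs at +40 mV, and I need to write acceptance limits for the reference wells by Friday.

Copying the old limits could make me reject good plates. Depolarization weakens amiloride's pore block and removes most of its steady-state desensitization shift, so I might demand roughly five times the real effect.

I need separate limits for each potential. I'll program pH 8, then 20 seconds of conditioning with drug or vehicle, then drug-free pH 6. Some wells will get longer conditioning to check equilibration. All will share internal solution and calcium, which strongly affects the shift.

For positive voltage, I expect only about 0.1 units, so I want 0.05-unit spacing near the vehicle midpoint, plus some acidic wells. I'll fit 1/[1 + 10^(n(pH50 − pH))] to normalized responses, float the slope, and subtract drug midpoints from vehicle midpoints. Evidence across voltages is sparse, so +40 mV needs its own measurement.

Slowed decay should persist, which makes it no substitute for this readout. I'll score it and block separately at both potentials. Nor will I label E79A a nonbinding control, since its altered baseline gating could explain its missing shift.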